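Skimming paired recordings from rat hippocampal slices, I would have concluded that CA3 neurons hardly ever connect. But approaching pipettes possibly spill ATP and GTP that silence synapses before recording starts, and imaging without pipettes can reveal more connections. So a tool may be helping to create the absence it reports, while the data look clean.

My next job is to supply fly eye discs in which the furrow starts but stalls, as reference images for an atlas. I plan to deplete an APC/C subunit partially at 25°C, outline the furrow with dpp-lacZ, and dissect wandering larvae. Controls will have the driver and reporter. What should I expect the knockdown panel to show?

My marker, too, is in living tissue before I look, so it has time to change what I find. The insertion corresponds to the pipette, and a missing furrow to a missing connection. I may well see no furrow, and illustrate initiation failure for a knockdown that only impairs progression. That direction is particular to this system. Extra dpp regulatory DNA may dilute Dpp autoactivation, though this is untested.

The reporter can worsen a partial knockdown while leaving controls normal. I can't swap it out at the bench like a pipette solution, so the crosses must provide the comparison. I'll raise driver alone, driver with reporter, driver with RNAi, and driver with both, as siblings where possible, and score them by Elav and furrow morphology. The atlas gets reporter-free discs, where posterior medial photoreceptors will show that initiation occurred.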